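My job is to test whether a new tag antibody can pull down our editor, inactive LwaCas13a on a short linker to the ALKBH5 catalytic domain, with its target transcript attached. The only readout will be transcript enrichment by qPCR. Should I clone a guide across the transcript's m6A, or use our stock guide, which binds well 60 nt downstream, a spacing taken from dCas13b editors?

That spacing was inherited from a different construct, and inherited numbers make a new system look too much like their source. Replication speeds borrowed from other bacteria, for instance, probably understate how much partly copied DNA a slow grower holds, so one gene copy can look duplicated.

Here the borrowed spacing overstates reach. This editor needs its spacer over the methylated adenosine, and a guide even 3 nt away can fail. The stock guide will very likely demethylate nothing.

But that only misleads me if my answer depends on demethylation. Cas13 holds the transcript through guide pairing, whether or not the attached enzyme reaches anything, and holding is all I'm measuring. I'll use the stock guide, induce for about 24 hours, and compare input-normalised recovery with the usual non-targeting control.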